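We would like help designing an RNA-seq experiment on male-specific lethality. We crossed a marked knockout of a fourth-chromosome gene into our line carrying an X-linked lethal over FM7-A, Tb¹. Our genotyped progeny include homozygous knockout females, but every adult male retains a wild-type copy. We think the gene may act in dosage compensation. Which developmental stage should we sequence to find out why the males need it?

Counts like these arise when the only surviving males depend on one particular fourth chromosome. Your X-linked lethal leaves only balancer sons, and FM7-A is an X;4 translocation whose essential X tip and rDNA ride on an unmarked fourth. Homozygosity for any other fourth excludes that piece and kills those sons. Females get by on the tip of their other X. Even a harmless knockout would therefore give your pattern, and comparison with Mendelian ratios cannot establish a male function.

Postpone sequencing and test the premise.

1. Outcross the knockout into a background with normal X chromosomes, free of both the balancer and the lethal.
2. Choose parents carrying the knockout opposite a dominantly marked fourth, since the unmarked piece can otherwise persist unnoticed.
3. Intercross them and count knockout homozygotes separately in each sex.

If homozygous males appear about as often as homozygous females, the knockout alone is not male lethal. If they remain missing, find when they die and sample shortly beforehand in this clean background. Use FM7c for any later work combining the two mutations.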